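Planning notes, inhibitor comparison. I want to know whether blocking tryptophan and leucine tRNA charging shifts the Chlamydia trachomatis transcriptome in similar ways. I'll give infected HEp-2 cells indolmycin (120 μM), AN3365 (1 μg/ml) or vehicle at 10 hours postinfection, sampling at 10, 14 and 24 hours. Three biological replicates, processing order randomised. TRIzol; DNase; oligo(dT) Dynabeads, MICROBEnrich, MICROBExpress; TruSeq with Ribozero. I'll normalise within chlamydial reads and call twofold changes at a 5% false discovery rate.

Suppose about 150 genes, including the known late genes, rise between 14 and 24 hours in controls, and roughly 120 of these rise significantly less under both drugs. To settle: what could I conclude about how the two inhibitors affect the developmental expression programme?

Let's follow one chlamydial cell. At 10 hours it is a reticulate body, beginning to divide. With vehicle, it keeps multiplying, and by 24 hours some descendants are switching on late genes to become elementary bodies. With either drug, one charged tRNA pool runs down, ribosomes pause and growth slows. At 14 hours it has had four hours of this, and by 24 hours it has probably fallen well behind. So we have to ask whether the overlap reflects a dedicated starvation response or simply stalled development. Stalling alone could produce all of it, which limits our claims about mechanism, although it is still a real effect on development.

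At harvest, TRIzol applied directly to the monolayer stops transcription and decay almost at once, leaving the cell little time to respond to handling. Could the depletion steps then distort its RNA? We keep the unbound oligo(dT) fraction, where nearly all bacterial mRNA remains, and the later captures may remove some messages unevenly. However, we compare each gene with itself, so a consistent loss cancels. To invent this result, recovery would have to differ about twofold with both drug and time, selectively across some 120 developmentally rising genes. That is unlikely.

We also measure each message as a share of chlamydial reads. Could that create the pattern? Abundant late transcripts in controls would squeeze other genes' shares, so apparent increases elsewhere under the drugs need care. But normalisation is a poor explanation for a coordinated shortfall in the known late genes.

We can therefore conclude that both inhibitors blunt or delay largely the same mid-to-late expression programme, affecting about 80% of the genes that normally rise in relative abundance. That fits reticulate bodies failing to progress on schedule when either tRNA goes uncharged. It leaves open whether they are delayed or arrested, and whether any comparable block to translation would do the same.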